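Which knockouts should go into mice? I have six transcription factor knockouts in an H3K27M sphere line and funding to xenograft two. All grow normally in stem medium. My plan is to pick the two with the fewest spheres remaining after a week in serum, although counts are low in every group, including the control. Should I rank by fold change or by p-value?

Neither will help yet, because week one mostly captures flattening common to every group. Keep flasks in serum through the die-off, returning floating cells when feeding, and count newly formed floating spheres at weeks four to five. Prioritize knockouts that stay flat while controls rebound. When checking expression, sample spheres and attached cells separately, since attached controls can silence the factor and resemble knockouts. Evidence linking this readout to xenograft growth is thin, so treat it as a guide, and first confirm that your controls regrow spheres at all.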